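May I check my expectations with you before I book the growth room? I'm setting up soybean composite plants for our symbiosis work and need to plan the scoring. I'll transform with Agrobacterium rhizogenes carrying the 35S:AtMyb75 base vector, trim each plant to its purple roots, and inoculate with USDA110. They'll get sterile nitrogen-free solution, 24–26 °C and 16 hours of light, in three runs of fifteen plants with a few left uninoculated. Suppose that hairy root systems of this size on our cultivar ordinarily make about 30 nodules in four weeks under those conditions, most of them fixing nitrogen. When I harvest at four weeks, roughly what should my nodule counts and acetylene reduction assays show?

The detail that catches my eye is the marker. AtMyb75 turns roots purple by driving flavonoid metabolism, and soybean uses another branch of that pathway to make daidzein and genistein, which induce the nod genes of USDA110. So could making pigment drain the signal enough to reduce nodulation?

It would have to be a severe drain. Those isoflavones work at roughly micromolar concentrations or below, and soybean roots make them abundantly. Myb75 also tends to increase the supply of shared precursors, so the branches aren't dividing a fixed pool. And a well-inoculated plant starts many more infections than it allows to become nodules, with the final number largely limited by autoregulation through the shoot, which in your composites is wild type. A modest shift in signal shouldn't move the count much. Nor do I see a good route from vacuolar pigment to impaired nitrogenase or leghaemoglobin.

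I'd therefore plan on about 30 nodules per inoculated plant, with the usual wide scatter among hairy root systems. That means up to roughly 450 nodules to score per run, less about 30 for each plant left uninoculated. Most should be pink inside, and the nodulated roots should give clear ethylene production, comparable to ordinary hairy roots with a similar nodule mass. The uninoculated plants should have no nodules and only background ethylene. Go ahead and book the room.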